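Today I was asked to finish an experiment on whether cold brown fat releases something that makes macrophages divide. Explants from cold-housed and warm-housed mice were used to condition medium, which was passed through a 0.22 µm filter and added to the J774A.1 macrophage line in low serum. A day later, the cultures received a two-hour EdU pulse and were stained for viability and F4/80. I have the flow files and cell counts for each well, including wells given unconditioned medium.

The cells in these wells come from an established macrophage line, and the filter kept out any cells from the explants. That settles whose DNA took up the EdU.

I would be more cautious with a digest of the fat itself. There, cold expands monocyte-derived dendritic cells that also carry F4/80, and their cycling can be credited to macrophages by mistake. Those cells have no route into my cultures, so additional identity markers would not change the answer.

I will gate live F4/80+ singlets as usual, set the threshold on a well without EdU, and calculate the labelled fraction. I will average replicate wells for each donor mouse, then compare cold and warm donors, with unconditioned medium as the baseline. I also need to confirm that the media were prepared from similar tissue masses, and see whether cell counts move in the same direction as EdU.

If both are higher with medium from cold donors, I will report that it increases proliferation of this macrophage line in culture. Whether macrophages divide in the living depot is a separate question.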